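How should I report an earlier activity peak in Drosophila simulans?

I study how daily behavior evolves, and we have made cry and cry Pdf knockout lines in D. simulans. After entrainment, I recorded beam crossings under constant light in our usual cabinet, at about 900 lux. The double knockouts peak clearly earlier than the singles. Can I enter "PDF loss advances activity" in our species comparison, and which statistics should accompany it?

Run both lines at about 30, 300 and 1,000 lux before you fill in that entry. In D. melanogaster, flies without CRY still detect light visually, and removing PDF as well makes their timing so sensitive to brightness that an advance of several hours can become a similarly large delay under dim lamps. Single cry mutants scarcely change. Whether simulans does this is not established, but the series will tell you. More replicates at 900 lux cannot, and you could mistake a cabinet difference for a species difference.

Use around 30 animals per line per level, with identical entrainment and temperature. Put the meter at the tubes, and write down the lamp model and ideally the irradiance, because equal lux need not mean equal light to a fly.

Collect nine days of constant light and use each individual's fitted cosine peak from day two. In melanogaster double mutants, rhythms last only four or five cycles, which spoils a long regression. Give the rhythmic fraction and period for every condition, since many animals may become arrhythmic and a short period pulls even early peaks forward.

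For the statistics, find the circular means, let d be double minus single knockout, and calculate ((d + 12) mod 24) − 12 at each level. Bootstrap flies within groups to test whether those values differ. Where neighboring levels are almost twelve hours apart, add one between them to resolve the direction.

Repeat the whole set, allowing for a few hours of variation between runs. Write "advances" only if the difference stays negative everywhere. If you cannot do more recordings, write "peaked earlier at 900 lux" and add that dimmer light might abolish or invert this.

A claim about the clock itself also needs PER staining, scored for amplitude and nuclear versus cytoplasmic location, in the fifth small ventral lateral neuron and CRY-positive dorsal lateral neurons. I would not switch to constant darkness, where the melanogaster double mutants mostly lack rhythms.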